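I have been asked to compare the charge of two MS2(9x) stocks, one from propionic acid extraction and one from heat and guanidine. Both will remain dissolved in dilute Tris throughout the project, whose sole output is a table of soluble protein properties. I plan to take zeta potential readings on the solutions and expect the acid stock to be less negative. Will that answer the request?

I should match the reading to the material the table describes. Solution charge misleads when someone uses it to choose silk for salted-out drug carriers. There, the acid stock can be the less negative protein and still make the more negative spheres, with higher doxorubicin loading.

Here the silk stays dissolved from start to finish. Nothing that happens during assembly can affect the quantity I have been asked for, so solution zeta potential is the right measurement. Making particles or running a drug assay would answer a different question.

I will dialyze both stocks against the same buffer and bring them to the same protein concentration. Since pH and ionic strength affect zeta potential, I will confirm that pH and conductivity match. Then I will let the samples reach the same temperature, load the cell without bubbles, and take replicate readings.

The table will give each stock's mean and spread alongside the buffer conditions. I am going ahead with the solution measurements as planned.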